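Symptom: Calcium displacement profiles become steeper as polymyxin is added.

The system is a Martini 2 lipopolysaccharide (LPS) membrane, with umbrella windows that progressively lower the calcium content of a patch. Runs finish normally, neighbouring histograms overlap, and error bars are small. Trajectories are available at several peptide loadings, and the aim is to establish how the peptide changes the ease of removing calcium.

Possible cause: Calcium loss can freeze the headgroup region, including its water, even without peptide. Adding peptide shifts the onset to milder depletion, so matching windows may hold different physical states. This may reverse the apparent effect. Overlap, convergence and replica agreement can all survive freezing.

What to do: Follow this order, giving most care to steps 2 to 4.

1. Put all runs on the scale ξ = N/(πr²), where N is the smoothly switched calcium count in a membrane-spanning cylinder of radius r, about 1.2 nm for a small aggregate. Count phosphates as well, since they tend to leave with calcium.
2. In every window, produce separate time-averaged lateral density maps of calcium, LPS core and headgroup water over equal durations, such as the final microsecond. Mobile beads smear out and frozen ones form sharp spots. Water is the clearest indicator because LPS is always slow.
3. Over that interval, calculate each lipid A phosphate's root mean square fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩. Plot the average against ξ for each loading.
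4. With the unbiased, peptide-free membrane as the baseline, find where RMSF falls and the maps sharpen. Compare early and late blocks to see when this develops.
5. Rebuild the profiles with frozen ranges shaded. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ₀ is the preferred density and lower k means easier displacement.
6. Interpret only the range where every condition is mobile. If there is none, or steepening follows freezing, state that the effects cannot be separated.
7. Verify the direction in atomistic runs with and without peptide, applying the same diagnostics.

Limits: The evidence covers little variety in membrane composition, and step 6 is only a precaution. Polymyxins also order real LPS, so freezing is not a proven artifact. Test other force fields, including Martini 3, before assuming they behave alike.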